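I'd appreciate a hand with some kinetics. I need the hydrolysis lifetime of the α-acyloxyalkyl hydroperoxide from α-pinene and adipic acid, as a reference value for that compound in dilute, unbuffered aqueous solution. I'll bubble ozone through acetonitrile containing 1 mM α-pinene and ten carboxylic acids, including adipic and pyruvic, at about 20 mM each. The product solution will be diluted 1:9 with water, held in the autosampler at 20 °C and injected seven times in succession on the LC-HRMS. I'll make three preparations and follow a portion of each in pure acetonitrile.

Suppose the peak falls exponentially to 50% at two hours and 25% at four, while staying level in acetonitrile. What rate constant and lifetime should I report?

An α-acyloxyalkyl hydroperoxide is an ester whose breakdown in water depends on pH. With water in excess and pH steady, it decays exponentially, but the fitted constant belongs to that particular medium.

Your numbers give a half-life of 2.0 hours, so k = ln 2/(2 h) = 0.35 h⁻¹, or 9.6 × 10⁻⁵ s⁻¹, and the lifetime, 1/k, is 2.9 hours. The level acetonitrile control supports a reaction that requires water.

However, I would not report that as the dilute, unbuffered reference value. Ten acids at 20 mM total 200 mM, and 1 mM pinene can consume very little of that. After dilution you still have about 20 mM acid, including 2 mM pyruvic acid, whose pKa is about 2.5. The pH will be roughly 3, compared with about 5.6 for air-equilibrated water. Hydroxide will therefore be several hundred times scarcer, suppressing base-promoted hydrolysis. The lifetime in dilute solution is likely to be shorter, although these data cannot tell you by how much. All three preparations would share the bias.

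Prepare the adduct with adipic acid alone at a much lower concentration, such as 0.02 mM, or remove the excess acid before dilution. Measure the final pH and repeat the decay, ideally with a weakly buffered pH series alongside. Meanwhile, report 2.9 hours only as the lifetime at 20 °C in 10% acetonitrile containing this acid mixture, stating its measured pH.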